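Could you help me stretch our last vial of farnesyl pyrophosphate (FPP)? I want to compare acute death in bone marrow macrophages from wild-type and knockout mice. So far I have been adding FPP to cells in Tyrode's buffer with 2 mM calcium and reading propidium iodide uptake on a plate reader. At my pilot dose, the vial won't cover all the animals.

Give the FPP first and the calcium last. Killing requires calcium, but FPP can precipitate in Tyrode's, probably wasting part of your dose. Wash the macrophages free of calcium, cover them with 0.9% NaCl containing propidium iodide, and take a baseline. Add FPP in saline, wait 10 minutes, then add CaCl₂ to 2 mM and read for an hour. P815 cells need roughly three- to sixfold less lipid this way, but macrophages need their own titration. Other buffer differences may contribute, so try both orders in saline before committing your vial.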